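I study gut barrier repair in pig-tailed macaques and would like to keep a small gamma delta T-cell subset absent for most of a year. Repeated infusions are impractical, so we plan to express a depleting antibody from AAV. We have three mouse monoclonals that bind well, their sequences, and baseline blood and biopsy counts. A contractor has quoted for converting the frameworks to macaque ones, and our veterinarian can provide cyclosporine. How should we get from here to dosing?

The usual first move would be to accept both offers, since macaques often reject vectored HIV antibodies. However, those antibodies are exceptionally mutated, a feature linked to anti-drug antibodies (ADA). Mouse origin alone does not predict the same fate. Framework conversion could weaken binding, and cyclosporine would disturb your T cells, so I would run a small pilot with neither.

Of your three binders, choose the one closest to its own germline and leave its variable domains intact. Join them to macaque constant regions, with IgG1 carrying the half-life-extending LS substitutions and a tag at the heavy chain's C terminus.

Drive expression with a CMV enhancer/chicken beta-actin promoter, separate the chains with furin-P2A, and add three miR-142 target sites to the 3′ untranslated region. Compare native and codon-optimized forms of each chain in culture, then check that the best-expressing combination still binds.

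Screen for animals that lack AAV9 antibodies and carry only target allotypes your antibody recognizes. Give AAV9 at 3 × 10^12 genome copies/kg, spread over six muscle sites.

Measure serum antibody, ADA, and target cells together. As a rough guide, look for blood depletion within a couple of weeks and peak antibody in the second month, followed by a lower plateau. Gut depletion may be less complete. Stain for the tag, because surviving cells with masked receptors can otherwise look absent, and examine any other lineage bearing the target.

A modest ADA bump near peak expression is no reason to stop. Call the contractor or consider drugs if it keeps growing while antibody plunges and the subset comes back.

The approach rests on a single antibody in a few animals, where SIV infection might have reduced later ADA. Your species and target differ, so follow the pilot for the full period you need.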